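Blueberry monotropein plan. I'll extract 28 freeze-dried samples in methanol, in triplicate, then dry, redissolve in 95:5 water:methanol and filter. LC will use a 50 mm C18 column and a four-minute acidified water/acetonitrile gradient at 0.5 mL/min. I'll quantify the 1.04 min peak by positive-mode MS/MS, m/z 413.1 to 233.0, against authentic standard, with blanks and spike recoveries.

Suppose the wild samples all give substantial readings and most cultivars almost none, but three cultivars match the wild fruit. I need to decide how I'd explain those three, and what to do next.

The transition fits sodiated monotropein losing glucose, so the first question is whether something else could supply that signal. Glucose loss is common among glycosides, and isomers such as deacetylasperulosidic acid share the parent mass. A short C18 run offers limited separation of such polar compounds, and neither blanks nor spikes would expose a coeluting isomer. However, an impostor would have to match the standard's retention and reach wild-fruit levels in just three cultivars while being nearly absent from the rest. General fruit background would not behave that way. A related iridoid is possible, but the known blueberry constituent is the simpler explanation.

Methanol, drying and aqueous redissolution could cause modest losses or release some monotropein from its esters, but without strong acid, base or prolonged heat they are unlikely to create large amounts in three samples alone. The filter should retain little of so polar a compound, and the weak injection solvent favours a sharp peak. Carryover from the injector or column would appear in the blanks.

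Sodium from fruit, glass and solvents influences adduct formation, while the mobile-phase acid and early-eluting sugars can alter the response. These effects could shift the amounts, but turning substantial readings into almost nothing would require severe suppression in most cultivars. The planned spike recoveries would reveal that.

With clean blanks and comparable recoveries, the best reading is that the three cultivars really contain wild-like amounts of monotropein. The likeliest explanation is inherited capacity to accumulate it, perhaps from wild ancestors used in breeding, although this assay cannot establish that. The next step is to check their identities and pedigrees, then sample them alongside relatives and low cultivars at matched ripeness and site. A slower separation with a second ion ratio against the standard is a sensible confirmation before investing in genetic work.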